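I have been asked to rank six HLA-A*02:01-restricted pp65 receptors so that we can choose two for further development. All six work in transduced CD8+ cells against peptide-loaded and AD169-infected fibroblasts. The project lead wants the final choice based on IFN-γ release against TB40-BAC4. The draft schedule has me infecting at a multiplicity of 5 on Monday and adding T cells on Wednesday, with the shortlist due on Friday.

A ranking needs a signal, and this schedule could leave all six receptors at background. I would then be sorting noise. Our AD169 data offer little reassurance, because that strain probably delivers enough pp65 to get ahead of immune evasion. TB40-BAC4 lacks US2, US3 and US6, but with less antigen its US11 appears able to suppress detectable presentation by 48 hours. IFN-γ pretreatment may not rescue it.

Findings vary between labs, so I will check before screening. Using one virus stock, I will vary addition time, multiplicity and effector separately. I will include engineered cells added at infection, at multiplicities of 0.1–1, with sampling at 24–48 hours, since continuous co-culture can give clear responses.

I will read the late-addition supernatants undiluted, confirm infection by IE-1 staining, and run uninfected, peptide-loaded and AD169 targets from the same line. Each receptor gets the score (infected − uninfected) / (peptide-loaded − uninfected).

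I will rank only under conditions that give responses clearly above background. If Wednesday's wells are all flat, I will discard no receptor on that basis.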